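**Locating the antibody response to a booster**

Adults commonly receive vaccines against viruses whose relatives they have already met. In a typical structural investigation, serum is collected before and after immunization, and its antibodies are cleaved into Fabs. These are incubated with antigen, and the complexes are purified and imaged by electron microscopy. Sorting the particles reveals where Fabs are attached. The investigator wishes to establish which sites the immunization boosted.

Use the vaccine antigen and older variants that the subjects probably encountered. Map both samples on each antigen separately, compare time points within that antigen, and pool the sites that appear or increase.

The vaccine antigen alone can undercount because binding sufficient to recall a B cell through avidity may be too weak to retain a Fab during purification. An antigen resembling the priming strain may retain it. Since direct evidence is scant, verify additional sites by competition assays on paired sera, and never equate an undetected site with an absent response.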